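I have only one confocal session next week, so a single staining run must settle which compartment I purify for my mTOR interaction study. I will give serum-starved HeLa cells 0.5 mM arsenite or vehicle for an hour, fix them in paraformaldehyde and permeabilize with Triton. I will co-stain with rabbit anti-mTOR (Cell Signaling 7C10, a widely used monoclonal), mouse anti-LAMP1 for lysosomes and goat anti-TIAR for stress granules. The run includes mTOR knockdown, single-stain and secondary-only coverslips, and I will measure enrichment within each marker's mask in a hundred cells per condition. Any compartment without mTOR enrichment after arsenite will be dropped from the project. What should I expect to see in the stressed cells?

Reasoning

An hour in 0.5 mM arsenite should give most HeLa cells clear cytoplasmic TIAR granules, so we should have good masks. Serum starvation should not empty the lysosomes of mTOR either, because recruitment through the Rag GTPases depends mainly on amino acids, which ordinary serum-free medium retains. Antibody 7C10 detects that pool well after paraformaldehyde and mild Triton, and our knockdown and staining controls address false signal and bleed-through.

The harder question is what an unenriched mask means. Stress granules continually exchange proteins with the cytosol, often within seconds, and mTOR also cycles on and off lysosomes. The amount present equals the arrival rate multiplied by the length of stay, so many molecules could visit and interact without accumulating. If granules occupy 3% of the cytoplasm and hold 3% of its mTOR, we measure no enrichment even though mTOR is there.

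Fixation adds to that problem. Paraformaldehyde works over minutes, so brief visitors can leave while the scaffold is still being crosslinked. The resulting dense mesh may then restrict antibody access. Bright TIAR would not reassure us, since an abundant protein can stain well from accessible sites alone. Knockdown shows that visible signal is real but cannot reveal hidden signal, and a hundred cells would simply repeat the same bias.

We should expect strong TIAR granules with little or no mTOR enrichment, alongside diffuse mTOR and puncta overlapping LAMP1, possibly weaker than with vehicle. We can be very sure of the granules, but only moderately sure of the mTOR pattern. That picture would justify purifying lysosomes first, while dropping granules on that basis risks discarding a real site of interaction. Before abandoning either compartment, we should blot a small enriched fraction from briefly crosslinked cells for mTOR and both markers, comparing arsenite with vehicle, which needs no further confocal time.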